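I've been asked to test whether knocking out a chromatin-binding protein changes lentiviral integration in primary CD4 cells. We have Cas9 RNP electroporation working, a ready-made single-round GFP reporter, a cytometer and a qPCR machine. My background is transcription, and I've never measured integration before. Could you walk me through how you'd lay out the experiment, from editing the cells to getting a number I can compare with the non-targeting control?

I'd measure integrated copies per cell around day 3 after infection, with GFP as a supporting readout. GFP alone can't separate less integration from weaker transcription. Harvest early because T cells expressing viral genes appear to be outgrown, so if your knockout also quietens proviruses, late counts could hide an integration defect.

Activate CD4 cells with CD3/CD28 beads for two to three days, remove the beads and electroporate, using two or three separate guides and your non-targeting control. Expand in IL-2 for four to five days and confirm protein loss by western blot. Plan on three donors, with a LEDGF knockout as a useful positive control.

Infect equal cell numbers in triplicate with DNase-treated vector, at a dose pretitrated to give 10 to 30% GFP. Include uninfected cells and, for each guide, a 1 to 10 µM raltegravir control to reveal unintegrated background. Collect GFP readings and DNA from unsorted cells on days 3 and 7. Track growth, though normal counts don't exclude selection.

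Run nested Alu-LTR qPCR, with a no-Alu-primer control, and RPP30 qPCR against standard curves. Plain GFP qPCR would also count unintegrated DNA. Copies per cell equals twice the integrated copies divided by RPP30 copies. Subtract the raltegravir background and divide by the same donor's non-targeting value. The day 3 ratio is your number.

Selection may not apply to your knockout or reporter, so compare day 7 copies divided by day 3 copies across guides. If these match the control, GFP qPCR around day 10 to 14 is a useful cross-check, since altered site selection can shift Alu-LTR efficiency. Slower cells retain more unintegrated DNA.

If copies fall, test a pellet frozen at 24 hours for late reverse transcripts, since normal levels place the defect after reverse transcription. Unchanged day 3 copies with lower GFP suggest altered expression or site selection.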